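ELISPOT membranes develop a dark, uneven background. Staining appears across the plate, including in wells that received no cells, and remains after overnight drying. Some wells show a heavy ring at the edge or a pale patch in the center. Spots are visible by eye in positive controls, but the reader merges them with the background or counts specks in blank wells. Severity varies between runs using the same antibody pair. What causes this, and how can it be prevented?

The likeliest cause is membrane damage or leakage from inconsistent ethanol prewetting. Staining without cells implicates plate handling or reagents: edge rings suggest leakage, while pale centers suggest incomplete wetting, trapped air or drying. Use 15 µL of fresh 35% ethanol per well for at most one minute, unless your plate specifies otherwise. Rinse immediately and keep the membrane wet thereafter.

Next is residual conjugate. Remove the underdrain after conjugate incubation and rinse both sides before adding substrate. Wash five or six times with plain PBS, since Tween can promote leakage, and finish with Tris buffer for alkaline phosphatase.

Specks usually come from aggregates. Filter diluted detection antibody through a low-binding 0.2 µm filter and BCIP/NBT through 0.45 µm. General darkening also follows excess conjugate or overdevelopment, so titrate the conjugate and fix the development time, usually 5 to 15 minutes. Dry overnight in the dark.

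To distinguish these, run a cell-free plate comparing old and revised prewetting, with wells omitting detection antibody, conjugate or serum. Check underneath after each step, because droplets reveal leakage. If omitting serum clears the background, change lots, and avoid human serum, which can bridge antibodies.

If it persists, try another plate lot or precoated plates. Adjust reader thresholds only once blanks are clean.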